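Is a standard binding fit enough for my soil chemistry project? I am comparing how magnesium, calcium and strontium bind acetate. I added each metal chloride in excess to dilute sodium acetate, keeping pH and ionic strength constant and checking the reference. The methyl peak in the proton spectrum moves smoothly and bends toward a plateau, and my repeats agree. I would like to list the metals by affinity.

Yes, it is. Rankings from NMR shifts can become ambiguous when a molecule has several distinct protons that give different apparent constants. Acetate has just one methyl signal, and you follow it with every metal, so there is no choice of probe to affect the order.

Fit δ = δ₀ + Δδmax·L/(Kd + L), where L is the metal concentration, and inspect the residuals. Take confidence intervals from your repeats and rank by increasing Kd, leaving any metals you cannot distinguish tied. State the pH and ionic strength with your results.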